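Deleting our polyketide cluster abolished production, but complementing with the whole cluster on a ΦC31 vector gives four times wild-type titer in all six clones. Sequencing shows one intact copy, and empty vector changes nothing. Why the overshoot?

My best bet is that moving the cluster has raised its expression. Six matching clones argue against chance mutations, and your controls largely exclude copy number and attB disruption. Native clusters often lie in a chromosome arm, whereas attB is in the core, and one relocated copy can raise titer severalfold. In other strains it only restores the original titer, so test this in yours before crediting position.

Look first at the boundaries of the deletion and the insert. If the deletion removed a flanking repressor, or its promoter, that the construct does not restore, you have also made a regulatory mutant. TetR and MarR family genes and butyrolactone receptor homologues are good candidates. Similarly, the insert may lack an operator upstream of an activator. Restoring the missing piece should bring titer back down. Conversely, any activator or resistance gene left by the deletion and also carried on the construct is now duplicated.

Next comes readthrough. A vector or chromosomal promoter could be reading into an activator or limiting operon at the edge of the insert, which the empty vector would not reveal. Flanking terminators should stop that.

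After comparing the maps, the most informative experiment is to put the same construct into the wild type. A titer well below that of the complemented mutant suggests that the native locus supplies a missing repressor, while an equal or higher titer points to the construct or its location. Meanwhile, run RT-qPCR on the activator, one PKS gene and the genes flanking the deletion, using three cultures each of wild type and complemented mutant, sampled before and during production and normalized to hrdB. RT-PCR across the insert junctions, with a no-RT control, will reveal readthrough. Grow everything without antibiotic and compare titers per dry weight.

If neither a regulatory change nor readthrough turns up, test position by integrating at the ΦBT1 site. That is also in the core, so an equally high titer would not rule position out. Restore the same cluster at its native locus for a firmer test, or if you need wild-type levels. Your result already supports the cluster being responsible for production.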